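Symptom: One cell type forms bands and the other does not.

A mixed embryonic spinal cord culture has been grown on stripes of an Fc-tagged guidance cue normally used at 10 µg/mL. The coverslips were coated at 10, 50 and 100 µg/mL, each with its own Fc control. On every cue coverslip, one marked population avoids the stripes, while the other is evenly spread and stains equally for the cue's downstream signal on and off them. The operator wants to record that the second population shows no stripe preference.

The likely explanation is the straightforward one: these cells have no detectable preference for the cue under these conditions.

A similar picture can mislead when the only coating tested is a standard repulsion dose. Cells may need more protein to stop than their neighbors need to turn away, and the remedy is to try at least five times as much. This series already includes five and ten times the usual amount. The unchanged downstream signal also gives no reason to go higher. Complete the ordinary analysis with the coverslips in hand.

1. Check the fluorescent lanes for sharp, continuous borders, and exclude damaged fields by the same rule in all conditions. Avoidance by the first population shows that the cue is active.
2. Confirm from the bench notes that each Fc control matches its cue condition in molarity and clustering antibody, and that plating density and culture time were the same.
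3. Count cell bodies on and off the stripes for each marker separately. A pooled count would mix the avoiding cells with the uniform ones and describe neither.
4. Divide each count by the area it came from, since unequal lane widths can mimic a preference.
5. Calculate D_on/(D_on + D_off) from these densities for every population and dose. An even distribution gives 0.5.
6. Compare the values with their controls across independent cultures, and give confidence intervals so that readers can see how small an effect could have been missed.
7. If the counts agree with the images, report avoidance by the first population and no detectable preference in the second from 10 to 100 µg/mL. Include the signaling result.

Limit the statement to the surface, developmental stage and concentration range used. No further coating is called for, and there is no accumulation to investigate with a motility assay.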